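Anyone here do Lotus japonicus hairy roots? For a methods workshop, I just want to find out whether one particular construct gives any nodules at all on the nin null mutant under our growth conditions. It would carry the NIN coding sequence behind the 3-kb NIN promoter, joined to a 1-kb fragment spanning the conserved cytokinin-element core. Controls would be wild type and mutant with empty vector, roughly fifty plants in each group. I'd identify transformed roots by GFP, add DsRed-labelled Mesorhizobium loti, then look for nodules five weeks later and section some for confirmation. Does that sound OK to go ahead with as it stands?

NIN has to do two jobs for a normal nodule to form: support infection in the epidermis and promote cell division deeper in the root. The proximal promoter mainly serves the first, while the distant cytokinin-responsive region contributes to the second, so joining them is a sensible design. There is a real risk that a 1-kb core lacks flanking sequence it needs, or works poorly when moved next to the promoter. That would be a reason to compare longer fragments if you needed dependable rescue. You are asking whether this particular construct gives nodules, though, so a failure would still answer your question.

The controls cover the main ways of being misled. Wild type with empty vector shows whether your hairy roots, inoculum and growth conditions support nodulation, and the mutant with empty vector shows whether anything nodule-like arises without the construct. Composite plants carry a mixture of transformed and untransformed roots, which GFP selection handles. Hairy roots can also produce misleading swellings, but DsRed and sectioning will help you distinguish colonized nodules from bumps or surface bacteria. The shoot remains mutant, which is no obstacle because the NIN function needed to build a nodule is local to the root.

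Expression will vary between independent transformed roots, but about fifty plants per group gives a good chance of seeing even fairly infrequent rescue, given ordinary transformation rates. Five weeks is comfortably longer than wild type needs and leaves room for some delay. Finding none would mean no nodules were detected with this construct under your conditions in that time, without telling you why. A known complementing construct or expression measurements could help explain such a result, but your workshop question does not need that explanation, or a nitrogen fixation assay.

Yes, go ahead as it stands.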